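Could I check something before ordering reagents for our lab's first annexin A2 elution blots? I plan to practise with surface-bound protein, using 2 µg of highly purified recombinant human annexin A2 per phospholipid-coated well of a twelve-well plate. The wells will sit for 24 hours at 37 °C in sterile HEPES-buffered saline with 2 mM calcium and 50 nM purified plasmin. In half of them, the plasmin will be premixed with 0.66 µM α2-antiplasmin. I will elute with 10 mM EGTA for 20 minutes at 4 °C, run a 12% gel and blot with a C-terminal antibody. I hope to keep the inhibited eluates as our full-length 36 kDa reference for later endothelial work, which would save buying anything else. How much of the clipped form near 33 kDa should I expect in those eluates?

The main question is whether any plasmin stays active long enough to clip the annexin. You have 660 nM inhibitor against 50 nM enzyme, and 660/50 is about a thirteenfold excess. α2-antiplasmin traps plasmin very rapidly in a covalent one-to-one complex, so even a partly active preparation should be ample.

Could the surface shelter the enzyme? Plasmin bound through its lysine-binding sites can be partly protected from antiplasmin, but premixing inactivates it before it meets the annexin. The inhibitor may lose some activity over 24 hours at 37 °C, but by then the plasmin is already trapped, and the complex is very stable. There is also no plasminogen or activator to replenish it.

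Could something else do the cutting? The annexin A2 N-terminus is sensitive to proteases, and with cells or serum present, enzymes that escape antiplasmin would be a real concern. Your wells contain purified proteins in sterile buffer, which leaves little opportunity for that. Calcium supports phospholipid binding here, and there is no evident source of calpain for it to activate.

Could elution or detection mislead you? Cold EGTA releases annexin by removing calcium and will not reactivate the trapped plasmin. Both forms retain the membrane-binding core, so both should elute, and a 12% gel should separate them. Your antibody should recognize N-terminally clipped protein as well as intact protein. Any inhibitor or complex carried over would run well above either band.

I would expect little or no 33 kDa form in the inhibited eluates, with a dominant band near 36 kDa and at most a faint lower band, such as any already in the recombinant stock. I am quite confident of that, although the exact trace amount cannot be predicted. Go ahead as planned and keep those eluates as your full-length reference.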